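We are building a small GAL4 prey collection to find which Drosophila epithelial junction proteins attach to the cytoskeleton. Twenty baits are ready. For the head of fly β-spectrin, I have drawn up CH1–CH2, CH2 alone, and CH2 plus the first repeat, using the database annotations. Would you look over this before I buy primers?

Buy one more forward primer, positioned immediately after CH2's first helix. Find the spot by aligning the fly protein with mouse βII-spectrin, where the shortened fragment begins at residue 185, and amplify through repeat one.

Your present designs all preserve this helix, which can nearly silence an interaction whether or not CH1 is attached. You could miss partners across the entire collection.

Run every bait against both versions, checking expression and specificity. The evidence comes from mammalian spectrins, so keep your intact domains and let that comparison decide for flies.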